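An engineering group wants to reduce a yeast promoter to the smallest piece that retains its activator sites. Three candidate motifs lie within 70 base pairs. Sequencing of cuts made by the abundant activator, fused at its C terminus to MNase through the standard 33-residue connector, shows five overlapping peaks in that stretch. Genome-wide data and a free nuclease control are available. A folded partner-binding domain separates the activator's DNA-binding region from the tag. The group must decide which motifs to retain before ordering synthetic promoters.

**1. Most people would first shorten the connector, hoping for one tight peak per site. Why is that a poor bet?**

The enzyme is anchored at the protein's end, which the partner-binding domain may hold far from DNA. Trimming could leave the peaks unchanged or erase them, and missing cuts might persuade the group to discard useful motifs. Few factors have been examined, so a short construct is interpretable only alongside the long one.

**2. How can the current data guide the order?**

Keep the working fusion. Convert each library to end counts × genome size ÷ mapped fragments and subtract the free nuclease values. Average around strong, solitary motifs, all turned the same way. A single site may produce several peaks, so ask which combination of these profiles explains the five. Mutate each candidate separately to see which cuts depend on it, and retain the motifs supported by both checks.

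**3. What if the assignment remains ambiguous?**

Move MNase to the N terminus with the full-length connector, which may shift cuts to different flanks. Verify calcium-dependent digestion before building promoter variants in that strain.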